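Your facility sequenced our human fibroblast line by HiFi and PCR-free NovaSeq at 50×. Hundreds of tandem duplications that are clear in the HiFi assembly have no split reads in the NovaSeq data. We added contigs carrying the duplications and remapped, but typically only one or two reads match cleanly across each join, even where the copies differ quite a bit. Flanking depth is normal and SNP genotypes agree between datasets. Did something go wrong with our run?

Probably not, given the normal flanking depth and matching SNPs. Even good Illumina runs often yield few correctly sequenced reads across duplication joins in tandem repeats. Identical copies can also hide a join, but that wouldn't explain so few clean matches to your contigs.

- My best bet is that reads drop out or lose accuracy at these joins, though counts alone won't tell you why. Look for local depth dips, clipping and poor quality on one strand. If so, rely on HiFi there, since more NovaSeq depth will add little.
- Your added contigs may compete with the reference, although this explains divergent copies less well. Remap to the assembly alone, one haplotype at a time, keeping MAPQ 0 reads.
- The joins may contain assembly errors. Check that several individual HiFi reads span both copies and match the join, and correct or drop those that fail.

To separate these, take 20 distinctive joins, where at least half the read-length windows crossing each align better to the reference with the duplication added than without. Count 31-mers specific to them in both raw datasets, using duplications that do have split reads as your baseline. Expect roughly 15 to 20 NovaSeq hits for a well-sequenced heterozygous join. Normal counts implicate mapping, scarcity only in NovaSeq points to dropout or read errors, and scarcity in both implicates the assembly.

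Send us those coordinates and contigs so we can check them alongside your run's quality and GC metrics. If another PCR-free genome carrying the same duplications has plenty of error-free reads across the joins, remaking the library is worth considering. Ordinary depth won't settle this, because it includes noisy reads and reads from other copies.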